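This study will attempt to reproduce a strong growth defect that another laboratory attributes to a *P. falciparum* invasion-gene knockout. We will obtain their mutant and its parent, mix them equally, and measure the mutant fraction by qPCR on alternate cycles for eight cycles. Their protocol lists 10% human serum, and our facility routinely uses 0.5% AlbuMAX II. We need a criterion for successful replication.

Duplicate competitions will run concurrently under both supplements, with shared erythrocytes and separately adapted lines. AlbuMAX can all but conceal a knockout cost that is large in serum, so a null result in our routine medium would not refute the report.

For each medium, we will regress ln[p/(1−p)], where p is the mutant fraction, on 48-hour cycles. We will report each negated slope, and their difference, with confidence intervals. Replication will be judged on the serum estimate, and a matching defect there will count as success whatever AlbuMAX shows.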